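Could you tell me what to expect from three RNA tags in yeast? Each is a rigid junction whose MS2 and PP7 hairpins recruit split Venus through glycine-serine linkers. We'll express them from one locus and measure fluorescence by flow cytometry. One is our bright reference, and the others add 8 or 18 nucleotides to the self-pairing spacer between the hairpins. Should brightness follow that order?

You are lengthening a helix between two things that have to meet. A helix twists as it grows, so each addition carries one partner around the axis as well as along it. A short insert can leave them facing apart, while a longer one brings them round again.

Your spacer supplies both strands, so the inserts make about 4 and 9 base pairs. At 33 degrees per pair, one Venus fragment turns by roughly 130 or 300 degrees. Ranking by length could therefore make you discard the better extension.

With split NanoLuc on one junction family, about 8 added nucleotides abolish signal despite flexible linkers, whereas about 18 only reduce it, probably because they approximate a half and a full turn. I would tentatively expect the reference first, +18 second and +8 last. That is only a suspicion for Venus, whose essentially irreversible assembly might capture rare encounters.

Fold each complete tag to confirm the pair counts, then test additions from 0 to 22 nucleotides in steps of two. Compare them at matched RNA abundance against cells without the tag, and look for a dip followed by recovery, which distance alone would not produce.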